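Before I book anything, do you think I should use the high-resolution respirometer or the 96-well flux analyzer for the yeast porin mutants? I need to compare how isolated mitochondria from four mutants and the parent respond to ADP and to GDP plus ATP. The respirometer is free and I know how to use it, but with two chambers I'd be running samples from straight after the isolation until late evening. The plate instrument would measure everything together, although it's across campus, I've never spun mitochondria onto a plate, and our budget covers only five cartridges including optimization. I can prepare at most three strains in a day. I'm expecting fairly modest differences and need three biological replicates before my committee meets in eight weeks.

Use the respirometer. Five cartridges leave little room to learn a new assay, and porin mutants call for ADP titrations, which four injection ports would restrict.

1. Prepare the parent and two mutants daily. Six days gives three independent preps per mutant, each with a same-day control.
2. Book nine days across five weeks, including one pilot and two spares.
3. Run one strain at a time, titrating ADP (roughly 10 µM to 2 mM) in one chamber and testing GDP plus ATP in the other.
4. Report each prep's first GDP trace separately, since fresh yeast mitochondria can give one oversized response that mimics a strain difference. Your strains may settle differently, so compare them only once two consecutive responses agree within each prep.
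5. Rotate strain order and chambers, and repeat the parent last to measure aging.

Include a cytochrome c check, since broken outer membranes can mask a porin defect. If the pilot shows deterioration by evening, beyond that initial GDP drop, run the parent and one mutant daily, which takes twelve days.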